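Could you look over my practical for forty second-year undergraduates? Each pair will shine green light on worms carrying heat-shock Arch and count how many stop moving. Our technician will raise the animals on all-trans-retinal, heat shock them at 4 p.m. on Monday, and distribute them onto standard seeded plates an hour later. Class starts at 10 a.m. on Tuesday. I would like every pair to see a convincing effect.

Change the plates you hand out. Worms taken off retinal within three hours of induction will not stop under green light, probably because their free retinal runs out too soon. Keep feeding it and students should see about nine in ten stop.

Your class falls at 18 hours, comfortably inside the 12–24-hour testing window. Any move to plain plates would have to wait until 4 p.m. on Tuesday. Have the technician seed every class plate with bacteria containing 500 µM retinal, and leave the worms there from Monday's transfer through the practical.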